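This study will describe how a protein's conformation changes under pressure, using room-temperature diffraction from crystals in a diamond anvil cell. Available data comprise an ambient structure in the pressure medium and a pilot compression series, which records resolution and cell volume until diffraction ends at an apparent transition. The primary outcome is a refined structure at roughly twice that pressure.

Each fresh crystal will first rest for 12–16 hours well below the transition, initially at two-thirds of the pilot failure pressure, provided volume still falls linearly there. Weakened diffraction during this rest will not justify exclusion. We will then verify the pressure, raise it to the target, and collect when pressure and cell dimensions are steady. Equilibrating only at the target may come too late, because uninterrupted compression probably creates mixed conformers that destroy order. Since supporting evidence is narrow, failures will prompt longer rests or different resting pressures with new crystals.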